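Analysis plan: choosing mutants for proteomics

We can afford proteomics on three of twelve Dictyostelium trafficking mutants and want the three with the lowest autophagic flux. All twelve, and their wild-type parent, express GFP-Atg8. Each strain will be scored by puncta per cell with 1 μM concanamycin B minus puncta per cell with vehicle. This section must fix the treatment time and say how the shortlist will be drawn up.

A quick ranking at the time of strongest accumulation would treat the whole drug response as autophagy without checking. Two hours at this dose clearly blocks flux, but also mildly changes counts in atg1-null Dictyostelium, which cannot produce autophagosomes. That need not alter our ranking. As a precaution, we will pilot several times, starting with 1.5 hours, in the parent and an atg1 null expressing GFP-Atg8. We will select an exposure with measurable parental accumulation and a negligible drug-minus-vehicle change in the null by comparison, then shortlist the three lowest scorers at that exposure.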